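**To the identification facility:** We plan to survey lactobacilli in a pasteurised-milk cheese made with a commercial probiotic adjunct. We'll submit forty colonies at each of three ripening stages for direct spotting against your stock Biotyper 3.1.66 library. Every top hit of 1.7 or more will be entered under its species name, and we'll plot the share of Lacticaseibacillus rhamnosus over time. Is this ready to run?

**Reply:** Your entry rule gives a marginal match the same standing as a strong one, in a group whose members look much alike. Under those conditions, some samples can be filed under a neighbouring name, probably through a mix of variable preparation and gaps in strain coverage. If the mistakes run mostly one way, taking more samples won't cancel them.

Here, colonies could drain out of your L. rhamnosus column into another. You would understate its share, and might describe a competing population that doesn't exist.

With supplement isolates spotted this way on our library, L. zeae at 1.7–2.0 usually turns out to be L. rhamnosus. Having thirteen reference spectra doesn't protect it. I can only suspect the same in cheese, whose ripening flora could include true L. zeae, so please don't simply merge the columns.

Add a confirmation step before starting. Save every isolate called L. zeae, and any called L. casei, which can also conceal L. rhamnosus. We'll respot the weak ones with 70% formic acid. Test them first with L. rhamnosus primers known to exclude both species, and back up positives with an independent assay. For negatives with amplifiable DNA, use L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing. Draw the curve once those isolates are resolved.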